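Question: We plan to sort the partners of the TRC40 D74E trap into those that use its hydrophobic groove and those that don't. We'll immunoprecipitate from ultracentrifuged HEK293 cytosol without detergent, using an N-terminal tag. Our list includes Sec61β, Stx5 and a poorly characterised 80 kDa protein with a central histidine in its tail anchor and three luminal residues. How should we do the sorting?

Best answer: Most people would worry about detergent stripping hydrophobic clients from the bait, but your preparation contains none.

The harder part is that you need a version of the protein with one function switched off. Small alterations seldom guarantee that, and any function they spare will seem not to need the altered part. Yeast workers meet something similar with GALL, a shortened, weak promoter that looks safe but leaks more than its parent in raffinose, probably because shortening also impairs repression.

Your obvious choice would be L190D/I193D. If you classed everything it retains as groove-independent, you might misfile the 80 kDa protein.

That mutant can change selectivity without ending binding. It loses Stx5 and Sec61β, even though Sec61β has backup routes to the membrane, yet retains or enriches golgins with a central transmembrane histidine. The negative patch may accommodate them, though evidence comes from only three related proteins. So flag candidates by their anchor residues, whatever their pathway dependence.

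Run empty vector, wild type, D74E, D74E/L190D/I193D and D74E/L190K/I193K. Blot, divide client by bait, and compare with D74E. Loss with aspartates supports ordinary groove binding. Loss only with lysines suggests charge-sensitive groove binding, and retention with both suggests another mode, possibly chaperoning.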